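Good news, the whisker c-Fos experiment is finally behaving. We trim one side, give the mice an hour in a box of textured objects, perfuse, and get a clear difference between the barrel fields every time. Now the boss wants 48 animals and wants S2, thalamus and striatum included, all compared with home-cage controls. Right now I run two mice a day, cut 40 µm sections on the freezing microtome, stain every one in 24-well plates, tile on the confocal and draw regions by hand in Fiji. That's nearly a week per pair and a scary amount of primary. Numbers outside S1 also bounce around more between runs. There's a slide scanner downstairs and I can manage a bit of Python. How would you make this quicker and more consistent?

I'd stain a fraction of the sections, process them in balanced batches, and move to the slide scanner with automated counting. Staining each pair separately probably explains much of the bounce, which S1's large effect can survive.

1. Run six to eight mice a day, staggered, with both groups represented and the same time window and delay to perfusion. Habituate them to handling and the empty box, since novelty and locomotion drive striatal Fos. Trim the controls too.

2. Postfix for a fixed time, sink in 30% sucrose and notch one hemisphere. Cut six series at 40 µm and store them in cryoprotectant at minus 20. One series should cover cortex and striatum, though small thalamic nuclei may need two.

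3. Stain each animal's series together, using net inserts for washes and 1 to 2 ml of primary in a small vial. Do four batches of twelve with one antibody lot, including spare sections from a reference brain each time.

4. Scan Fos and DAPI at 10x with fixed exposures. First check that the scanner does fluorescence and reproduces your confocal result on existing slides. Thick sections may need extended focus. If it's brightfield only, use DAB.

5. Register to the Allen atlas with ABBA and detect nuclei in QuPath, checking against blind hand counts in each region. Try StarDist if thresholding struggles, and add VGLUT2 staining if barrel or VPM borders are unclear.

6. Use Python to compile cells per square millimeter by animal, region and hemisphere. Treat the mouse as the replicate, include batch in the model, and keep the comparison between sides as your most sensitive readout.

Take four brains through the whole pipeline first, titrating the primary as you go. Expect low counts in VPM, which often expresses little Fos. Clearing and light-sheet imaging is worthwhile only if a local core already runs it and the region list keeps growing.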